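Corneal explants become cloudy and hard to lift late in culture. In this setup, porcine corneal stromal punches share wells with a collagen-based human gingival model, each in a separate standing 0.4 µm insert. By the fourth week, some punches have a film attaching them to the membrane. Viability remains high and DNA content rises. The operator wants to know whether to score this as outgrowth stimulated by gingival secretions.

The film may be gingival. Fibroblasts can colonize an adjacent insert after about three weeks, encasing living specimens in cells and matrix. Pore size and good viability therefore cannot establish separation. The evidence is slight and laboratories differ in what they find, so confirm the cause locally.

To diagnose it, image the punches before lifting or washing, and keep the film attached. Stain sections with a human-specific marker, using gingival model as the positive control and unexposed cornea as the negative. This is the deciding test, because spindle shape and collagen I fit either origin. Also stain the well floor and both membrane faces for nuclei.

If human cells are present, do not credit the extra DNA or matrix to the cornea. Report the share of wells affected and show results with and without them. Try hanging inserts or fresh plates at medium changes, include empty recipient inserts, inspect weekly and retest. Use filtered conditioned medium to test for a secreted stimulus. Until separation is confirmed, record that contact remains possible.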